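A measurement can fail because of the company a molecule keeps. An apparently pure RNA-binding protein may still hold RNA from the bacteria that made it. Until that RNA is destroyed, the protein can seem poor at gripping DNA, probably because its binding surface is taken.

Bacteria engineered to signal membrane damage by fluorescence can give meaningless readings in acidic culture broth. Nobody knows exactly why the signal collapses, but neutralizing the broth first helps. These cases share a pattern, whatever their chemistry: something incidental disables the test.

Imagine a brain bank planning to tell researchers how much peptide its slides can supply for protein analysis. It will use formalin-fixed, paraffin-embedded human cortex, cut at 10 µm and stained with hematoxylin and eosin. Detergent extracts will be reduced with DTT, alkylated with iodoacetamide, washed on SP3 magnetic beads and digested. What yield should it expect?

The chemistry begins while remnants of earlier treatment remain, and such remnants can stifle later reactions. In place of RNA or acid we have dye, with eosin the probable troublemaker. Yield may be only a fifth of that from unstained tissue, so the bank would undervalue its collection.

The evidence is limited, but cleaning the proteins before reduction and alkylation brings yield back to roughly normal. The bank should capture them on beads in 70% acetonitrile, rinse twice with 70% ethanol and once with acetonitrile, and only afterwards apply DTT, iodoacetamide and trypsin. It should quote the yield measured that way.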